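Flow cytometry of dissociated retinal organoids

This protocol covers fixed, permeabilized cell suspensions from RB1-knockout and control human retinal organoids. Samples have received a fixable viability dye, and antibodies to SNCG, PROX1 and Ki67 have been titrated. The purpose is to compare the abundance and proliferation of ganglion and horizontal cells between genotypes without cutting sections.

Gating on SNCG or PROX1 alone would report dividing cone precursors as cycling neurons, because they can express both.

1. Add CRX to the same tube, since exclusion must happen cell by cell.
2. Confirm that it labels tumor cells and spares control neurons, because this gate is unbenchmarked.
3. Select viable singlets, since doublets mimic co-expression.
4. Measure the Ki67-positive fraction among lineage-positive, CRX-negative events, which are your candidate neurons.
5. Report double-positive events divided by all lineage-positive events to show each antibody's contamination.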